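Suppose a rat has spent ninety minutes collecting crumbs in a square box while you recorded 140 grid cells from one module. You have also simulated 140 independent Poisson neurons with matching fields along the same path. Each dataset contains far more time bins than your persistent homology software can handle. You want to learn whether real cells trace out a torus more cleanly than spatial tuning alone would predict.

Thinning both datasets at random looks impartial, but it largely erases the recorded torus and sharpens the Poisson one. Keeping the most active vectors does the reverse. Your main analysis should therefore apply both rules to both datasets, keeping perhaps 15,000 movement bins each time and processing them identically.

High activity probably marks reliable oscillation peaks in real cells, but chance spikes in Poisson cells. As a control, multiply all simulated rates by one rectified sum of cosines at the recorded frequencies, scaled to average one. It should behave like the recording. Report all six outcomes, including any reversed ranking.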